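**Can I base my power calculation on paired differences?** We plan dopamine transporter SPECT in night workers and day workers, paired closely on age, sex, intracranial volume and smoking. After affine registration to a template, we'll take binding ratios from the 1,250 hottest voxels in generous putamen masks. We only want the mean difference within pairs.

**Best answer.** A score that also responds to anatomy can separate groups falsely, provided their anatomy differs. Chromosome contact sequencing similarly overcounts the inactive X, possibly because it folds differently from the active one.

In your method, registration leaves small heads with oversized striata, since striatal volume grows only as intracranial volume^0.4. A fixed count then samples just the bright core and reads high. With unequal heads, you would scale the count by the affine determinant to the power 0.6.

But your pairs share intracranial volume, so both partners are stretched alike, and neither group is favoured. Keep the 1,250 voxels, and calculate the number of pairs from the expected spread of paired differences, as usual.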